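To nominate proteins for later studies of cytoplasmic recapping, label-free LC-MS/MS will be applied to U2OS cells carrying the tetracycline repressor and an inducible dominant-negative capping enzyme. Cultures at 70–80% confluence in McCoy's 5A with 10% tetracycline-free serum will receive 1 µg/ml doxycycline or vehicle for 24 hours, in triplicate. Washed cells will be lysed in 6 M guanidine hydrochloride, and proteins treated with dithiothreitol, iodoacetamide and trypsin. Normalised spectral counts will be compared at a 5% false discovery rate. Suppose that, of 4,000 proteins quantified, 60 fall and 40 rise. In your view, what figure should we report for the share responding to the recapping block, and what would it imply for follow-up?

The path from blocked recapping to a spectral count begins with induction, and only the induced cultures receive doxycycline. Because this antibiotic can inhibit mitochondrial translation, some changes could belong to the drug. To alter the overall picture, however, it would have to move dozens of proteins far enough to register in triplicate spectral counts, which generally requires changes of roughly 1.5- to twofold or more. At 1 µg/ml, inhibition is partial, and 24 hours allows only about one doubling to dilute existing, mostly long-lived respiratory proteins. The 13 mitochondrially encoded products are also hydrophobic and poorly sampled in tryptic digests. A few mitochondrial or stress-response hits are plausible, but doxycycline is unlikely to explain much of a list of 100.

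Next, a change in an mRNA must become a change in protein abundance. Stable proteins will lag at 24 hours, secreted products leave with the medium and washes, and scarce proteins yield too few spectra to test well. These losses limit coverage without manufacturing differences. Guanidine extracts cellular proteins broadly and, with the usual dilution before trypsin, the preparation treats both groups alike. The final count therefore captures the larger changes among measurable proteins, including downstream effects as well as direct ones.

The figure to report is 100 of 4,000, or 2.5% of quantified proteins, with 1.5% falling and 1.0% rising after induction of the block. Roughly five of those calls may be false discoveries. This indicates a limited, selective response and provides a reasonable candidate list. The 60 decreases deserve priority, since failed recapping should reduce translatable message, while the 40 increases are more likely to be indirect. Follow-up should confirm protein changes with a targeted assay and examine the cap status of the corresponding mRNAs. Including doxycycline-treated, repressor-only cells at that stage would remove any occasional drug-responsive candidate.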